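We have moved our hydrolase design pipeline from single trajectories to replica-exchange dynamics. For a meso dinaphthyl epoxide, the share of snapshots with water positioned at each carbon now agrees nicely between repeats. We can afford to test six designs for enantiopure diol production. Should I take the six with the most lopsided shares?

No. With naphthyl groups on the reacting carbons, even converged counts can be no better than guessing. Replica exchange still misses the clashes and conjugation that develop during bond formation.

Locate both competing transition states by dispersion-corrected DFT in a 300–350 atom cluster that includes the pocket lining. Add zero-point and solvation corrections, and choose designs with large positive ΔΔE = E(unwanted) − E(wanted), since ee ≈ tanh(ΔΔE/2RT). Validation is sparse, so first confirm that you recover known variants of both preferences, and expect errors of several kJ/mol.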